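Energy sources for yeast cell-free protein synthesis are screened to find which yields most protein. Creatine phosphate beats fructose bisphosphate in desalted extract, yet can lose in crude extract, probably because desalting removes molecules needed for glycolysis. A preparation step applied equally can therefore handicap one contestant.

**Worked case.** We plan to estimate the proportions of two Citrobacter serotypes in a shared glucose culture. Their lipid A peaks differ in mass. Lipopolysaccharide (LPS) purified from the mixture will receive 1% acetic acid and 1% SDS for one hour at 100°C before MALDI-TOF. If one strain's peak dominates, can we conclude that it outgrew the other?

Two materials pass through a single preparation, which will favour whichever it suits better. Hydrolysis here takes the place of desalting. Intact LPS is barely detected, so, quite apart from ionisation differences, a plentiful strain that cleaves poorly would seem scarce.

The conclusion must wait, because strains of one species can need very different hydrolysis conditions. Test each strain's LPS separately, beside one known to cleave, looking for loss of the O-antigen ladder on a silver-stained gel. Where it survives, raise acid and SDS to 2% each, then 4%, sampling hourly for four hours. Stop at the gentlest effective treatment, and verify its spectrum using independent LPS and 1 M acetic acid. Since a mixture cannot be optimised separately, also check that this treatment leaves the easier strain's lipid A undamaged.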